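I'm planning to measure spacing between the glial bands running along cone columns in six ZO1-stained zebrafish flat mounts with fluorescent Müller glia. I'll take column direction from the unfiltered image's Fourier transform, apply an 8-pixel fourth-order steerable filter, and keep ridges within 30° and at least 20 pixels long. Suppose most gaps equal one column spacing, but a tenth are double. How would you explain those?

Let's start with what the detector sees. It responds to elongated fluorescence near its chosen width, and we keep only sufficiently long, suitably oriented pieces. A measured gap is therefore the distance between two accepted ridges, which need not be neighbouring bands.

Now let's imagine there are no special bands, just a glial network with no preferred direction. Our 30° window would still return roughly parallel fragments. Random fragments would give a broad spread of gaps, though, and would be unlikely to produce peaks at one and two column spacings. Taking the direction from the unfiltered image also means the filter did not invent that axis. Glia outlining an ordered cone lattice could inherit its period, so spacing alone cannot show that they are stronger along columns than across them. That limits a claim about anisotropy, but does not explain skipped positions.

Next, let's draw bands at positions zero, one, two and three, and erase the one at two. We get one normal gap and one exactly double. A dim reporter cell, a band dipping out of the imaged plane, or a break leaving pieces shorter than 20 pixels would each do this. We need to miss only about one band in eleven to make a tenth of the gaps double, which is quite plausible. Independent misses would also make roughly 1% of gaps triple. Truly absent bands would give the same arithmetic, but we need no such biology to explain so modest a rate.

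We would therefore read this as one band per column spacing, with the doubles most likely reflecting undetected bands. We can check their midpoints in the raw glial stacks and relax the length cutoff, expecting faint or broken ridges to appear. ZO1 should show two normal column intervals there. We would report the main peak as the spacing and the doubles separately, since averaging everything would inflate it by about 10%.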